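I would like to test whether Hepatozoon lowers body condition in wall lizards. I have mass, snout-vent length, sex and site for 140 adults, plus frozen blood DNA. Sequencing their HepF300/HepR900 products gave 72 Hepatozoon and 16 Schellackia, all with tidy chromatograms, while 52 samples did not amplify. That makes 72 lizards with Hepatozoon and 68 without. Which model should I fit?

The usual approach is to regress log mass on log length, sex, site and infection status as sequenced, but that may put infected lizards in your comparison group. When both parasites are present, HepF300/HepR900 preferentially amplify Schellackia, and the chromatogram may show no hint of Hepatozoon. With Hepatozoon this common, any of those 16 could carry it, and miscoding them could distort its apparent effect.

First, change their Hepatozoon status to unknown, keeping them positive for Schellackia.

Next, test their DNA with hemogregarine-specific primers such as HEMO, or by melt-curve qPCR with second peaks verified by sequencing. Only a negative retest moves a lizard into the "not detected" group. Ideally, run qPCR on all 140, because conventional PCR also misses light infections.

Then fit the regression, adding Schellackia detection as a separate predictor. If any lizards remain unresolved, fit it with them coded each way and report both estimates.

Should you later model qPCR intensity, omit mixed infections, since both products add fluorescence.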